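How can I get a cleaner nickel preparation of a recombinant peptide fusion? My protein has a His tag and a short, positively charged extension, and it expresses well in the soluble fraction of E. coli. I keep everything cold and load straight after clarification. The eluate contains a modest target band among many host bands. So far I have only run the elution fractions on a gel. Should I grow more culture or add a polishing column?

First blot your flow-through and wash. Cationic fusions can be fully soluble yet bind poorly, perhaps because the tag is hidden. Polishing cannot recover protein that was never captured, and more culture leaves that problem in place.

Try treating the lysate with sarkosyl (N-lauroylsarcosine), a mild anionic detergent. Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Before centrifugation, combine nine volumes of lysate with one volume of 2% sarkosyl in that buffer. Mix gently at room temperature for 15–18 hours, since shorter or colder treatments are unvalidated. Clarify, filter, load and wash with the Tris and salt buffer. Run a gradient into the same buffer containing 500 mM imidazole and 0.2% sarkosyl, then dialyze out the detergent.

Both recovery and purity can rise substantially while the protein stays folded. Only a few scaffolds support this approach, so process an untreated portion too. Compare yields as total eluted protein times fractional purity, and check for clipping, aggregation and lost activity.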